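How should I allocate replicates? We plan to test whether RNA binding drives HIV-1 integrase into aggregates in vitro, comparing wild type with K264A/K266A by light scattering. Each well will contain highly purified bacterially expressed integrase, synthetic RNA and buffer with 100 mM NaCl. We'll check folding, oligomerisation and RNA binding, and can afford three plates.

Best answer: Before replicating, ask whether your mutation could remove two things at once. When partners share a contact site, the effect of losing both gets assigned to whichever you were studying, and repetition won't fix that.

These lysines do serve the host protein INI1/SMARCB1 as well as RNA. That is why maturation studies need both interactions measured, and can't blame this mutant's abnormal cores on RNA alone. However, losing a partner matters only if the partner is there, and your wells contain no INI1.

Your controls are therefore suitable. Use an independent preparation of each protein for each plate, include RNA-free wells, average the technical repeats, and treat preparations as your replicates.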